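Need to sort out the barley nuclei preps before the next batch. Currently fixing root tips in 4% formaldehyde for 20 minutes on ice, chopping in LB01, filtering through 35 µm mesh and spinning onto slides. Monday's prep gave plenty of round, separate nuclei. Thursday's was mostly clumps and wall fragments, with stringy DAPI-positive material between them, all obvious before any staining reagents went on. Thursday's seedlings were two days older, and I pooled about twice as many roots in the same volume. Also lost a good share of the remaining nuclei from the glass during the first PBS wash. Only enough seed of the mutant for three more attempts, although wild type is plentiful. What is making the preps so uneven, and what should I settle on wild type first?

My best bet is that Thursday's prep was overloaded. Twice the roots in the same volume can fix unevenly and get crushed during chopping, and the stringy material is DNA from ruptured nuclei, which glues everything together. Older, tougher roots may have added wall debris, but you changed both things at once.

On wild type, compare Monday's and Thursday's seedling ages at both root loads, keeping everything else constant. Take only the terminal 1 to 2 mm, fix in ample fresh formaldehyde, rinse, and chop in 0.5 to 1 ml cold LB01 with a new blade. Filter without forcing, and check a drop with DAPI before spinning. If strings persist at the low load, vacuum infiltrate for the first five minutes of fixation and chop more gently. If they appear only after spinning, reduce the speed.

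Treat the loss from the glass separately. Split one good suspension between charged or polylysine slides, with and without air drying and a five to ten minute postfix in 2 to 4% formaldehyde. Wash by gentle immersion and count nuclei before and after. If retention stays poor, dry the nuclei down in a drop of sucrose buffer.

Save the mutant until two consecutive wild type preps survive your full staining protocol. When you need more nuclei, chop several small batches and pool the filtrates that look good.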